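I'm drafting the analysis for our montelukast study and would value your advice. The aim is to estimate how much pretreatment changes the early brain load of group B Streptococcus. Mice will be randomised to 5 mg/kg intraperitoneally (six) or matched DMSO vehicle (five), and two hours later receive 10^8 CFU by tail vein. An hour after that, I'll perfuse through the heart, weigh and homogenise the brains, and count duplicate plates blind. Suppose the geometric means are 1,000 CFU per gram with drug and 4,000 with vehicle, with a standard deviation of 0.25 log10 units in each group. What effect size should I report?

A streptococcus entering the tail vein reaches the circulation within seconds, in a mouse that has had two hours to absorb montelukast. Over the next hour, it is most likely to be captured by the liver or spleen, while a tiny minority attach to brain endothelium or cross it. There is time for roughly one division at most, so the count mainly reflects delivery, attachment and entry.

The drug could alter that journey by lowering the number of circulating bacteria. To explain the whole result, it would have to cut average blood exposure about fourfold within the hour, which is unlikely for a leukotriene receptor antagonist at this dose. Even then, the reduction in brain load would be real, and only its explanation would change. A blood count just before perfusion would help with that separate question.

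During perfusion, a bacterium free in the blood is washed out, while one firmly attached or already in the tissue stays. Some blood may remain, but perfusion should be similar in both groups, and a shared residue would tend to shrink the ratio towards one. The organism then tolerates homogenisation and a short wait on ice with little growth or death. A brain of roughly 0.4 g would contain about 400 CFU with drug and 1,600 with vehicle, so plating a tenth gives about 40 and 160 colonies, both countable.

The effect can therefore be reported directly as a geometric mean ratio of 0.25, or a 75% reduction in brain load one hour after challenge. The difference is −0.60 log10 CFU per gram, with a standard error of 0.25 × √(1/6 + 1/5) = 0.15. With nine degrees of freedom, the 95% confidence interval is −0.94 to −0.26 log10, corresponding to a ratio of 0.11–0.55, or a reduction of 45–89%.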